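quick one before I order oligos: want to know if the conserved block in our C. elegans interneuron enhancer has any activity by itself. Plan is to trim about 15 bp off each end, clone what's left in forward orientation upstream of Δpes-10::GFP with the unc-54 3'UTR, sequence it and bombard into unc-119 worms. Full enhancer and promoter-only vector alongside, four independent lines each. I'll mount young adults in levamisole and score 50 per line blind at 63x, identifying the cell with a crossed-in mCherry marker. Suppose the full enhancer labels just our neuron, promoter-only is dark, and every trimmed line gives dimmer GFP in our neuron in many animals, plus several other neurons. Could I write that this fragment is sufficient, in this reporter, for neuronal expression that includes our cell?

A sufficiency claim requires that adding the fragment produces expression which the reporter otherwise lacks, so the issue is whether anything else could explain the GFP. The Δpes-10 promoter and vector sequences can give background, and the unc-119 rescue gene brings neuronal regulatory DNA into the transgene. However, the promoter-only lines share those components and are dark. Bombardment also produces different insertion sites and copy numbers, but chance activation is a poor explanation for the same neuron appearing in all four independent trimmed lines.

Misidentification deserves thought because several neurons now express GFP. The crossed-in mCherry marker settles which cell is being scored, while bleed-through or autofluorescence would also have appeared in promoter-only animals carrying that marker. Brief levamisole mounting is common to all groups and is unlikely to create a construct-specific pattern.

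Trimming does create new junctions with the vector, which could accidentally form a binding site, and it shifts the spacing to the promoter. Yet retained activity is a much simpler explanation for expression in the very cell that the parent enhancer labels. Restricting the claim to this reporter also covers its dependence on that promoter, spacing and orientation.

The dimmer, broader pattern could mean that the removed ends contribute both activation in the target cell and repression elsewhere, although copy number may affect brightness too. That would undermine a claim that the fragment reproduces the enhancer's strength or specificity. The proposed sentence claims neither, nor does it say that the block is necessary at the native locus. Expression in many animals, rather than all, is likewise compatible with sufficiency.

The risk of this result misleading appears low, so order the oligos and go ahead as planned. Given the outcome described, it can be stated with good confidence that the fragment is sufficient, in this reporter, for neuronal expression that includes the identified interneuron.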